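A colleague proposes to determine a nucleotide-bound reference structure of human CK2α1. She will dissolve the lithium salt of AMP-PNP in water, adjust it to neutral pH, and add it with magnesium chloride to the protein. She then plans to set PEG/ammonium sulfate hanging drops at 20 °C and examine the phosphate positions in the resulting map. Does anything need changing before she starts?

The plan is sound. The protein and precipitant do call to mind a case in which ligand delivery decides the outcome. Inhibitor 108600, added to CK2α1 from DMSO, gives abundant precipitate and no crystals, whereas a 10 mM stock in a buffered mixture of Cremophor EL, ethanol and PEG 400 gives co-crystals.

Her ligand, however, goes in from water. AMP-PNP is freely soluble there, and no organic solvent enters with it. Whether the difficulty with 108600 comes from the compound leaving solution or from DMSO affecting the protein, neither possibility applies to her stock. Introducing a surfactant and two cosolvents would complicate the drops with no problem for them to solve.

Ordinary nucleotide care is enough. She should keep the neutralized stock in frozen aliquots, since AMP-PNP breaks down in acid, and include the magnesium as intended. An omit map will show whether the nucleotide is bound and how well its phosphates are ordered. She should go ahead with the aqueous stock.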